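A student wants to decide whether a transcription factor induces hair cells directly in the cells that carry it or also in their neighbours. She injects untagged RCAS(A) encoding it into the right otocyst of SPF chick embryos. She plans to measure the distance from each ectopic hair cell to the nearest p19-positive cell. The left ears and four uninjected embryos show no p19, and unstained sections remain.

**Question 1. Can she take her distances from the p19 map?**

No. Certified SPF embryos commonly express Gag from endogenous proviruses, sometimes in clone-like groups of a few cells. An uninfected hair cell within such a patch would look infected, making an effect on neighbours seem cell-autonomous. Adding p27 would not help, because the two proteins are co-expressed.

**Question 2. Why do her controls not settle this?**

Expression is local, so a blank left ear cannot clear the right. It also varies within a flock. If a third of embryos were positive, four would all be blank with probability (1−1/3)^4, about 20%. Even a larger negative sample would not certify an individual injected embryo.

**Question 3. What should she measure from instead?**

She should use cells positive for subgroup A envelope, since the endogenous loci are subgroup E. She can detect it with subgroup-specific antiserum or a subgroup-specific gp85 in situ probe. The antiserum has little documented support, so it must first label known infected tissue and leave uninjected Gag-positive tissue blank. Factor expression needs its own check.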